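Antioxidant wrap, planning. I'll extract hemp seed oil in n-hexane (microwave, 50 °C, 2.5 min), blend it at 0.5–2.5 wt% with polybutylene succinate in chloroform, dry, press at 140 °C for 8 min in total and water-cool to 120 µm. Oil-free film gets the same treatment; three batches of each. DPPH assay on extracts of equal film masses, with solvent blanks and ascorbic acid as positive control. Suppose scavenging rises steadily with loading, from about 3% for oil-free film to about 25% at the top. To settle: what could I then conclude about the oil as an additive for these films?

The first thing I would weigh is whether pressing at 140 °C destroys the oil's antioxidants, mainly tocopherols. Some loss is possible, but eight minutes in a press, with little air reaching the melt, is fairly mild treatment for them. More importantly, you are assaying the finished film, so any loss is already included in your 25%. Heat damage could mean that the oil would do better with gentler processing, but it would not undo the activity you measured. For heating to create the trend instead, oil breakdown products would have to scavenge substantially, which is unlikely after so short an exposure.

The other question is whether something else in the extract could mimic scavenging. Polymer residues and processing effects are covered by the oil-free film, which gives only 3%. Hemp pigments or slight haze could add absorbance near 517 nm, but that would make scavenging look lower, and at these loadings the effect should be small. Neither plausibly explains a steady rise of about 22 percentage points.

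If the trend holds across your three batches, you can conclude that hemp seed oil gives these films dose-dependent radical-scavenging activity, and that enough survives blending and pressing to be extracted from the finished material. That makes it a promising antioxidant additive, with 2.5 wt% the most active loading tested, though not necessarily the optimum. Report the film mass, extract volume, DPPH concentration and reaction time, since the percentage depends on all four. The result does not tell you what fraction of the original activity survived or how long it lasts in this highly unsaturated oil, and a claim that the wrap protects food would need a storage trial.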